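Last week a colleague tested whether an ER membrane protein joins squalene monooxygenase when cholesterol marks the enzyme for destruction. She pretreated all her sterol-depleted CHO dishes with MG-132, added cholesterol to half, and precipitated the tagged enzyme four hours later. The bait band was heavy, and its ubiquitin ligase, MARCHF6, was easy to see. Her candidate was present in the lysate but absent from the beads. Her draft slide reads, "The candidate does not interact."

The slide should read, "Binding was undetected in proteasome-inhibited cells." MG-132 can make bait and a familiar partner look excellent while diminishing another interaction. With HMG CoA reductase, for instance, it can favor Insig-1 association at the same time as it reduces UBIAD1 binding. Support for this is narrow and the mechanism is unproven, but a stabilized enzyme might make enough product to displace a partner. Her bait is also under feedback control, which makes a check worthwhile.

She should first follow bait and bound partners over a cholesterol time course with no MG-132, then select an early point that leaves enough enzyme to precipitate. Some loss is acceptable, and extra dishes can make up for it.

At that time point, she should run vehicle, cholesterol, inhibitor alone, and inhibitor plus cholesterol together, using cholesterol-treated lysate for control IgG. For each lane, she should subtract background from the candidate band and divide by precipitated enzyme. Specific binding in the drug-free samples would overturn her slide. Its absence there too, with working controls, would support a negative under these conditions.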